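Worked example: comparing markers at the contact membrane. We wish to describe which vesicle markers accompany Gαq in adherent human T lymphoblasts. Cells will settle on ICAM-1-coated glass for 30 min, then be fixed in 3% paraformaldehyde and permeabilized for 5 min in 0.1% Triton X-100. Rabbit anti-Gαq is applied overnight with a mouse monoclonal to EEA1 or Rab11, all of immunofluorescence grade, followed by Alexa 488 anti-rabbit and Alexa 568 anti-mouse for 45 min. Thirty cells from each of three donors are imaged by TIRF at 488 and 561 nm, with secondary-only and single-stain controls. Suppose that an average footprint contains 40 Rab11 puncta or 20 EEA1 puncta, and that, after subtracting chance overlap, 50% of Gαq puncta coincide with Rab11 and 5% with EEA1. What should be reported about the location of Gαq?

TIRF excites fluorophores within roughly 100–200 nm of the glass, so it shows the contact membrane and the vesicles just above it. Rab11 marks recycling endosomes, and EEA1 marks early endosomes.

Could the low overlap with EEA1 mean that its staining failed, or that the protein was lost during permeabilization? That would leave footprints with few or no EEA1 puncta, whereas these average 20, with secondary-only and single-stain controls to check background and bleed-through. EEA1 is being detected in this layer, and Gαq is seldom found with it. Rab11 puncta are twice as numerous, but chance overlap has already been subtracted, and a twofold difference in abundance falls well short of the tenfold difference in coincidence.

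The report should state that, at the ICAM-1 contact surface, Gαq preferentially colocalizes with Rab11-positive recycling vesicles (50% of Gαq puncta above chance) and shows little association with EEA1-positive early endosomes (5%). Give the values for each of the three donors, with representative footprints for both markers.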